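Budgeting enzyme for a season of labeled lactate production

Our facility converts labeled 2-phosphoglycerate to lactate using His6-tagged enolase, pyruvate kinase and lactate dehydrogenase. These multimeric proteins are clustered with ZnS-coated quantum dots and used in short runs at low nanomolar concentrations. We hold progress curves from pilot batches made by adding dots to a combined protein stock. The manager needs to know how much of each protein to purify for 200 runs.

1. Settle assembly before budgeting, because premixed pilots may overstate protein needs.
2. Load the dots with enolase, then kinase, then dehydrogenase, 10 minutes apart. Tight binding probably preserves neighbors, so this order favors flux, whereas its reverse reduces it.
3. Separately, precede each enzyme with one third of the dots, keeping 10-minute gaps, because fresh surface can help further.
4. Run both beside the premix in matched triplicates, since the benefit is inconsistent across laboratories.
5. Find the protein amounts that meet one run's target using the winner, then multiply by 200, allowing for losses.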